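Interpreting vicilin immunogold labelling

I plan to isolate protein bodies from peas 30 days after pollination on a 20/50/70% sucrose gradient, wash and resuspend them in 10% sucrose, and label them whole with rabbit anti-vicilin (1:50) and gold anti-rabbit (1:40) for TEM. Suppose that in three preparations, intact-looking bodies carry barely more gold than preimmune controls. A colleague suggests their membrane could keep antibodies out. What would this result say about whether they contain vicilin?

The question is whether your reagents can ever meet the antigen. Vicilin is stored in the matrix of the protein body, enclosed by a membrane derived from the vacuole. IgG, at about 150 kDa, does not cross an intact bilayer, and a gold conjugate is bulkier still. Nothing in your procedure deliberately opens that membrane, so whole-body labelling samples the outer surface. Your colleague's objection is large enough to explain the entire result, since a sealed body packed with vicilin would look just like the preimmune control.

The drop to 10% sucrose could rupture some bodies osmotically, but you are scoring those that look intact, which selects for the ones most likely to exclude antibody. Torn bodies with exposed matrix may label well, and a little released vicilin sticking to neighbours could explain the slight excess over preimmune serum.

An inactive antiserum or gold conjugate would also give a blank. That is less likely if they have worked before, and a dot blot of pea seed extract would check both quickly.

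The result would therefore say that little vicilin is accessible on the surface, and essentially nothing about whether it is inside. At 30 days after pollination, the bodies very probably contain plenty. To show this, fix them lightly with aldehydes, embed them in an acrylic resin such as LR White, and label thin sections, where the cut exposes the matrix. Include preimmune serum and sections of cotyledon as controls, and immunoblot the gradient fraction, expecting vicilin polypeptides near 50 kDa and smaller processed fragments. Gold over the sectioned matrix, with little on whole bodies, would confirm that vicilin is present and enclosed.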